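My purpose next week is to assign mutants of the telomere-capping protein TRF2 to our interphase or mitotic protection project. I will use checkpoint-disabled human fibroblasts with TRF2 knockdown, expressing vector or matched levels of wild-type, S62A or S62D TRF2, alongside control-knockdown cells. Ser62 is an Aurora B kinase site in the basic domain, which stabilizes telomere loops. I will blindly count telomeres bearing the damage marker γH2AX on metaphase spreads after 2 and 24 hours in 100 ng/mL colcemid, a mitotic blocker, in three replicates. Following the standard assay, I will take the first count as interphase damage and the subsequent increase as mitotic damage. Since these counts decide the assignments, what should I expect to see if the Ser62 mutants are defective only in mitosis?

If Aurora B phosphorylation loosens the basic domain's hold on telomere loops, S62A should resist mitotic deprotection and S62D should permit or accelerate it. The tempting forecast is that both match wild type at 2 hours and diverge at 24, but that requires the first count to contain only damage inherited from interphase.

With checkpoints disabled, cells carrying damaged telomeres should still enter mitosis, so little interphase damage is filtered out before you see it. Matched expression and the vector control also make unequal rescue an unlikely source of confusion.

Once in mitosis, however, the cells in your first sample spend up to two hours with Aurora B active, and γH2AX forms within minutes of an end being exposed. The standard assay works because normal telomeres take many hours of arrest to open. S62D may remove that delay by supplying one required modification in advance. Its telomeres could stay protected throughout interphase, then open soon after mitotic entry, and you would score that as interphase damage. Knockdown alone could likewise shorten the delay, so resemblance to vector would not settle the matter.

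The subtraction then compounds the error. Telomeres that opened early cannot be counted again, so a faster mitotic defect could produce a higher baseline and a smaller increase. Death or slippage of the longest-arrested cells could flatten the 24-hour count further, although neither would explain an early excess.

Is S62A safe from the same confusion? It should resist opening only if its sole effect is to prevent a phosphorylation that loosens the loop. Yet alanine also removes a hydroxyl group from the domain that stabilizes that loop. If the serine itself matters, either substitution could leave a grip that suffices in interphase and fails early in mitosis. Nothing in the design tells me which applies, so I cannot assume the normal delay for either allele. Only cells that have not entered mitosis can show whether the damage was already there.

For a defect confined to mitosis, expect interphase nuclei to match wild-type rescue, while either mutant may already exceed it at 2 hours. Count telomeric γH2AX in untreated interphase nuclei from every line, including G2 cells, and assign a mutant to the mitotic project when its excess appears only on spreads. Confirm that vector cells show interphase damage which wild type suppresses, so that a negative result means something. I am confident that subtraction alone could mislead, though unsure how early each mutant will fail.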